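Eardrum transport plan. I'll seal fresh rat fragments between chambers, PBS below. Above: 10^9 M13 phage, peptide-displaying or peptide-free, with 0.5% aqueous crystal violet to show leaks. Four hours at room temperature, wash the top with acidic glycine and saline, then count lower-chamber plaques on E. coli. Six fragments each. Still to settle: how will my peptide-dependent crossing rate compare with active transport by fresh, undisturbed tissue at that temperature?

At face value, peptide counts minus peptide-free counts, over four hours, should give the active transport rate, since the tissue is fresh and the dye flags leaks.

That requires the dye to leave both tissue and phage alone. Trypan blue, an anionic dye largely excluded by living cells, would be a reasonable choice. Crystal violet is a membrane-permeant cation that accumulates in mitochondria and harms cells at micromolar concentrations. At 0.5% it is roughly 12 mM, sitting on a very thin epithelium for four hours. It should poison energy-dependent transport early, and may also reduce phage infectivity. It binds tissue strongly too, so a clear lower chamber would not prove integrity.

Peptide-free controls can't correct for this, because they have little active transport to lose. Any damage-related leakage would raise both groups. I'll switch to trypan blue and check phage titre after four hours in it.

With crystal violet, my peptide-dependent rate would fall well below that of undisturbed tissue, possibly to zero, even if the peptide works.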